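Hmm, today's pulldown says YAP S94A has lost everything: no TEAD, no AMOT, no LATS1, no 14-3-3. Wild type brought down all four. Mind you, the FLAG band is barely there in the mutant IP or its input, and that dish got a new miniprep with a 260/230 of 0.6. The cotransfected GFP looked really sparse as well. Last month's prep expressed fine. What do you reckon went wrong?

The transfection most likely failed because of that miniprep. A 260/230 of 0.6 suggests salt or guanidine carryover, and sparse GFP with almost no FLAG in the input fits poor delivery. With so little bait, the missing partners tell you nothing. S94A should lose TEAD but keep AMOT, LATS1 and 14-3-3.

Repeat with last month's prep, or make an endotoxin-free midiprep with a 260/230 around 2. Check the concentration on a gel or Qubit, since the NanoDrop may have overestimated it. Look at GFP after 24 hours, and only do the IP once wild-type and mutant inputs are comparable.

If clean DNA restores GFP but FLAG stays faint, sequence the whole plasmid, in case you picked a bad colony.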